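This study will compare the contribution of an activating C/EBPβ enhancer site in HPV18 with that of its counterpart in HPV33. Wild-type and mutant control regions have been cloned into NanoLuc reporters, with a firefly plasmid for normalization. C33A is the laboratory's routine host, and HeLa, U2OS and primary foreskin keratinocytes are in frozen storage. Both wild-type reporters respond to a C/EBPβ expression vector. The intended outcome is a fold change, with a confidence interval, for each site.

Hosts will be qualified before any effect is estimated. Each will be immunoblotted for BRM, BRG1 and C/EBPβ isoforms, and must show reduced activity with a reference activating-site mutant. Stimulation by the expression vector will not count, because it also occurs in C33A and may be indirect.

We anticipate little change in C33A, possibly owing to its BRM and BRG1 deficiency, against decreases of about fourfold in HeLa and up to fourfold in the other hosts. Because outside results are inconsistent and the HPV33 evidence is thin, a pilot in all four hosts will check these expectations.

The endpoint is the mutant/wild-type ratio of areas under normalized 25 to 200 ng titration curves. Hosts will not be pooled. Each qualified host will receive 8(s/d)² + 2 independent experiments, rounded up, where s is its pilot standard deviation of log2 ratios and d is the target log2 change. Equivalence in C33A will require a 90% confidence interval within 0.8 to 1.25. A null will be called host-dependent only after confirming lost binding in vitro and a decrease in responsive cells.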